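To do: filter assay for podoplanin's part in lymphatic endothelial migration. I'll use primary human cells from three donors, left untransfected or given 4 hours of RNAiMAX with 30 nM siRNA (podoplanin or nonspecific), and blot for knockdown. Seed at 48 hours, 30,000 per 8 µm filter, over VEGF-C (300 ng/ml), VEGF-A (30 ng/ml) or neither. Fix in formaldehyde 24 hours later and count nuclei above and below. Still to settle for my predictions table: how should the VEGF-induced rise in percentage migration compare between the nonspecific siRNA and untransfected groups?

Let's imagine we get a clean blot and a lost VEGF response after knockdown, yet draw the wrong conclusion. What could our controls have missed?

One candidate is loss of surface VEGFR-2 or VEGFR-3, which a podoplanin blot cannot see. If the lipid or RNA load caused that, the nonspecific group would lose its response too, and we would notice. A loss confined to podoplanin siRNA, whether off-target or downstream of podoplanin, could escape us. That would affect how directly we link podoplanin to migration, and a second siRNA plus surface receptor staining would address it. It would not alter the comparison between our two control groups.

The other candidate is transfection stress, including innate sensing of double-stranded RNA, to which primary endothelium can be sensitive. To change our prediction, it would have to impair migration substantially two to three days later. We are using an ordinary siRNA dose, only four hours of exposure and about 44 hours of recovery, followed by generous VEGF concentrations. Some blunting is possible, but abolition is unlikely. Counting both sides also largely corrects for modest differences in attachment or survival.

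So in the table we write that nonspecific siRNA and untransfected cells should show about the same rise in percentage migration, for both VEGF-C and VEGF-A, with the transfected cells perhaps slightly lower. We measure each rise against that group's own no-VEGF baseline within each donor, and judge the knockdown against the nonspecific group.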